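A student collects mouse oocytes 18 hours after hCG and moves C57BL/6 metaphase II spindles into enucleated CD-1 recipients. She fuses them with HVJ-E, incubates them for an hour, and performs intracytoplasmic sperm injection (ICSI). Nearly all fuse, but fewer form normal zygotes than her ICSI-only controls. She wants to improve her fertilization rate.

**1. What might be happening during the incubation?**

Some oocytes may be resuming meiosis without sperm, because aspiration and HVJ-E fusion can activate them. Anaphase figures in a sample stained for tubulin and DNA just before ICSI would support this explanation.

**2. What should she change?**

Above all, she should perform ICSI on the intact recipient, away from the spindle, and continue without a break. The oocyte spends 5–10 minutes in 2.5 µM cytochalasin B before its spindle is removed. She then exposes half the donor karyoplast to HVJ-E for 40–60 seconds, tucks it beneath the zona, and presses it into contact for 3–5 minutes. Careful washing after fusion protects polar body extrusion.

**3. How will she know whether it helped?**

The benefit is not seen by all laboratories, so she should run both sequences in the same sessions, with roughly 80 equally aged oocytes apiece. For each, she divides zygotes showing two pronuclei and a second polar body by oocytes reconstructed. Success means that injecting first outperforms her old sequence and approaches ICSI alone.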